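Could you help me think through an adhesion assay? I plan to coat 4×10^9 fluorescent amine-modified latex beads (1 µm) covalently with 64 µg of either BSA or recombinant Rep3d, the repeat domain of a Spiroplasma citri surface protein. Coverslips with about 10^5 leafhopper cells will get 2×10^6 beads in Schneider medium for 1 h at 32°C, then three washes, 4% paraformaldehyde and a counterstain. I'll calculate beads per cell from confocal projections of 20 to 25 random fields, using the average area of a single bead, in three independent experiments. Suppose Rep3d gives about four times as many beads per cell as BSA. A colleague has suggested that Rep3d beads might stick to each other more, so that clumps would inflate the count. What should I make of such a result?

Let's start with what the cells actually touch. Our beads have roughly 125 cm² of surface, so 64 µg offers about 0.5 µg/cm², around a monolayer's worth of either protein. Bare amine latex sticks to cells through its positive charge, so unequal coverage could matter. But both batches get the same chemistry and ample protein, and the salts in Schneider medium screen charge. We might expect some difference in background, but fourfold would probably require one coating to have largely failed.

Now we can take the clumps. Coupling can bridge beads, and salty medium can encourage aggregation, but BSA beads face both too. Rep3d would need to self-associate on top of that. Dividing fluorescent area by single-bead area does count passengers that never touch a cell. However, to explain the whole result, each attached Rep3d object would have to cover four times the area of a BSA one on average. Since projection hides stacked beads, that means clusters of more than four beads as the norm. With 1 µm beads, those would be obvious in our confocal images. Clumps also settle faster, so smaller ones could contribute, but we would still see fields dominated by clusters. Occasional doublets won't do it, and nothing given suggests wholesale aggregation.

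The remaining steps give us little reason for concern. The washes remove loosely held beads, while fixation and counterstaining come after unbound beads have gone. The dye is in the same latex in both batches, so it shouldn't favour either coating.

We should therefore read the fourfold increase as evidence that Rep3d promotes attachment to these leafhopper cells, bearing in mind that the count includes any internalised beads. To answer your colleague, we can rescore the existing images, counting each cluster once, and look at a drop of each suspension after an hour in medium. The ratio may shift somewhat, but the Rep3d advantage should remain.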